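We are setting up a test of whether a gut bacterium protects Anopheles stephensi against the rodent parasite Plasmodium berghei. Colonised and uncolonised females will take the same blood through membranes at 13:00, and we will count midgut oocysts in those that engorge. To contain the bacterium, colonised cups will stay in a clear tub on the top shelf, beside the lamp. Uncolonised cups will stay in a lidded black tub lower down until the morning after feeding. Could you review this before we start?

Replace the two tubs with matching ones first. In Anopheles coluzzii infected with Plasmodium falciparum, darkness around the meal increases oocyst prevalence and intensity, even at the same feeding hour and with similar blood intake. Selecting engorged females does not remove that effect. It has not been established for your species pair, but take the same direction as a working expectation. Your black tub could raise control infections and make the bacterium appear protective.

1. Hold both groups in darkness for three hours before feeding, feed them under foil, and keep them in identical opaque tubs for about 18 hours. Then restore a shared 12:12 cycle.
2. Put separate tubs of each group on both shelves, and confirm that temperature and humidity match inside.
3. To check whether light matters in your system, divide uncolonised females between dark and lit cups in one incubator, using the same blood. Repeat over several feeds and compare meal sizes in a subsample.
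4. Analyse prevalence as binomial and counts as negative binomial, with feed and cup random. Treat colonisation, or lighting in the check, as fixed.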